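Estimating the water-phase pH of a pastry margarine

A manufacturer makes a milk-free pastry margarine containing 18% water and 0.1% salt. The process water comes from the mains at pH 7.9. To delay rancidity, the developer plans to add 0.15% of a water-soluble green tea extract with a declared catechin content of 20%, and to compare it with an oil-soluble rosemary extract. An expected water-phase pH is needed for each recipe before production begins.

The pH of a weakly buffered water phase depends on everything that dissolves in it, and most of a commercial extract may be material other than its declared active compound. Catechins are most stable near or below pH 4, so a tea powder may contain added acid, enough to consume the bicarbonate in mains water. An estimate of pH 6 to 7, based on catechin pKa values near 8, can therefore be at least two units too high.

Begin with the supplier's specification, looking for acidulants, carriers and the pH of a solution. Treat a low active content as a sign of a possible blend.

Next, calculate the aqueous concentration as the dose divided by the water fraction. Here, 1.5 g/kg divided by 0.18 gives roughly 8 g/L. At this strength, the working prediction for the tea recipe is a little above pH 4. The salt will hardly matter. The rosemary recipe should stay close to the pH of the mains water.

Before setting limits, measure the actual lot dissolved in process water. To cover changes in supply, also make the solution in distilled water and titrate it to pH 4.5. When it starts below 4.5 and its base demand exceeds the water's alkalinity, both in milliequivalents per litre, the water phase should lie below 4.5. In other cases it should lie above.

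Confirm the result by melting the finished margarine at 80 °C, withdrawing the separated water and reading it at room temperature alongside an extract-free sample. In the antioxidant comparison, include a control acidified to the pH of the tea recipe, because acidity alters metal solubility as well as catechin stability.

The working prediction has a narrow basis in one product, whose acidification is inferred. The fall may be far smaller with another brand, purified catechins, very alkaline water or milk solids, which is why the bench measurement takes precedence.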